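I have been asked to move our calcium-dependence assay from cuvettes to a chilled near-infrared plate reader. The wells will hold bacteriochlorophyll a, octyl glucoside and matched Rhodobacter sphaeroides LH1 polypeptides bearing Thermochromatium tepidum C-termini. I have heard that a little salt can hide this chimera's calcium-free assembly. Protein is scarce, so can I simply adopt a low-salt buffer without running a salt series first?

Yes, I can. This very chimera assembles weakly without calcium near 0.02 M ionic strength, and calcium roughly triples formation. By about 0.06 M the calcium-free signal can vanish, which would make me call a helpful ion essential. Reading plates changes none of that.

The choice that would need checking is a saltier buffer, and I would have to spend chimera on it, since healthy wild-type wells cannot vouch for an engineered pair. Phosphate is out because it precipitates calcium. I will fill the plate with 50 mM Tris, pH 8.5, without NaCl, and compare zero with 5 mM CaCl₂.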